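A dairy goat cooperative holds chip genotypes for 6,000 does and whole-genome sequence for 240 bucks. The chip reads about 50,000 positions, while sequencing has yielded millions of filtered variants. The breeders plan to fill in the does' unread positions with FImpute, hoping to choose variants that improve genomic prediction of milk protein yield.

Chip markers identify which reference haplotype each doe carries. Duplicated or misassembled DNA makes probes hard to design, while its misaligned reads inflate variant calls. The most variants can therefore fall where the least information exists, so submitting everything risks poor genotypes or an aborted chromosome.

It follows that you should count chip markers and sequence variants per megabase beforehand, flagging marker-poor, variant-rich windows relative to chromosome medians. If a chromosome fails, remove its worst block from all inputs, reindex and rerun. Otherwise retain the flags and check those windows by masking withheld bucks, since density alone proves nothing.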